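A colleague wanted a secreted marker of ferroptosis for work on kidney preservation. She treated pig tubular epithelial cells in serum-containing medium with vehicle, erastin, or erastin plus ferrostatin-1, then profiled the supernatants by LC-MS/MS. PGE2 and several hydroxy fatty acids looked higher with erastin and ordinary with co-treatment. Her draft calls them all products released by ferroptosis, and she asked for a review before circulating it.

The draft needs two more controls. Most importantly, ferrostatin-1 can reduce prostaglandin output in healthy cells. Her co-treated cultures could therefore match vehicle while still responding fully to erastin from a lower starting point. This suppression is known from mouse fibroblasts, and its size in pig cells needs measuring.

I recommend repeating the experiment as follows.

1. Run vehicle (V), erastin (I), ferrostatin-1 alone (F), both compounds (IF), and medium without cells (M) side by side. Match serum and incubation time, and record cell numbers and death.

2. Confirm that F is above the quantification limit, then compare it with V. If suppression is negligible, her original reading of the rescue stands.

3. Fit a two-way ANOVA to log concentrations and test the erastin-by-ferrostatin interaction. An IF/F near one and clearly below I/V shows a block beyond the basal effect. Similar ratios leave dependence unresolved. Give confidence intervals and absolute concentrations.

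4. Call a lipid released only when I exceeds both V and M. Living cells consume oxylipins supplied by the medium, so many candidates may look elevated merely because consumption has stopped.

5. Confirm with RSL3 and with FSP1 overexpression, using the overexpressing cells' own uninduced baseline. Measure the lipid each time, since Ptgs2 mRNA cannot demonstrate release. Both rescues stop peroxidation along with death, so neither proves that death is required.

A marker advertised as specific also needs testing against apoptosis and necroptosis. She should use TNF-free triggers, because TNF-driven treatments can raise PGE2 where TNF-independent ones may not. Any later transfer of medium to macrophages should include F, which can itself enhance stimulated IL-6 secretion.

For now, she can write that the lipids rose with erastin and stayed at untreated levels with co-treatment, adding that neither basal suppression nor lost consumption was excluded.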